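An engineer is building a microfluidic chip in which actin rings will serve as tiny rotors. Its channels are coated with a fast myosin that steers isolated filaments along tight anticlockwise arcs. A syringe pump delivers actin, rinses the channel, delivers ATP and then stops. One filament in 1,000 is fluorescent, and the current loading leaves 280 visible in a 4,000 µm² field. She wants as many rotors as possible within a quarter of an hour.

**1. What is her surface density, and what should it be?**

Divide the visible count by both the area and the labelled fraction: 280 ÷ (4,000 × 0.001) = 70 filaments/µm². She should dilute the actin until about 60 are visible after rinsing. That corresponds to 15 filaments/µm², around the onset of collective movement.

**2. Why would fewer filaments give more rotors, when rings depend on collisions?**

Filaments initially travel in streams along the direction of pumping, and rings close only when they curve away. Crowding apparently stabilises those streams. At her present loading, she should expect mostly streams, with perhaps scattered rings after half an hour or more. At moderate density, a fast motor needs about ten minutes.

**3. How should she check the new setting?**

She should film for 15–20 minutes from ATP delivery and, after minute ten, count rings rotating anticlockwise in place. Lasting streams call for less actin and a check of the rinse, whereas independent circling calls for more. Few densities have been tested, so she should also try neighbouring loadings in spare channels.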